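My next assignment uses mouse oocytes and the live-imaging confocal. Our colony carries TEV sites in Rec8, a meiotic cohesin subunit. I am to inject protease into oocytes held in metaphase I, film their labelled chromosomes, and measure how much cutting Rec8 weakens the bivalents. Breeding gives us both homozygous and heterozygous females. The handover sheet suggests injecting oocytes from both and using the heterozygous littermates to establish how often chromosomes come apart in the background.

Those heterozygous oocytes loaded cleavable Rec8 long ago, and my injection will destroy it in place. Even if one gene copy is enough to build a sound bivalent, it does not follow that a finished bivalent tolerates losing part of its cohesin. I could end up subtracting real damage as background.

For cohesin maintaining the fly synaptonemal complex, such heterozygotes can show about half the full effect. That evidence is limited to transgenes in one tissue, the mechanism is unsettled, and results differ among labs. I must measure it here, where the cleavable share of protein may also differ.

1. My full-loss group will be oocytes containing only cleavable Rec8, injected with active TEV.
2. The essential change is the baseline. I will split each female's oocytes and give half an injection without active protease. Every genotype then has a matched control with all its Rec8 intact.
3. Wild-type oocytes will receive active TEV to reveal any harm from the enzyme itself.
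4. Oocytes from null/+ females, given no protease, will show whether reduced dosage matters.
5. Cleavable/+ oocytes given active TEV will form a partial-loss arm, judged against their mock-injected counterparts.
6. As lines become available, I will repeat this with a different cut site and with induced degradation. If heterozygotes also suffer when Rec8 is degraded, toxic cleavage fragments become a poor explanation.

I will confirm that bivalents look normal before injection, then record the time to the first separation within a fixed filming period. About 30 oocytes per group, drawn from several females, is a starting point. A Mann-Whitney test suits fully observed times, but many controls should never separate, so I will need a time-to-event comparison that allows for this and for shared mothers. I will trust the estimate only once the mock, toxicity and dosage groups agree.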